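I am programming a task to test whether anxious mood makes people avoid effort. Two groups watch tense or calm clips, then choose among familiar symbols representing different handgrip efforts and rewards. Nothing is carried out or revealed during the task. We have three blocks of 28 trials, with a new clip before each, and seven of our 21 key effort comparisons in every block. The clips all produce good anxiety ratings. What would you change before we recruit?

Move all 21 key comparisons into block one, keep only essential fillers there, and preregister that block's group difference as your primary test. Later clips can keep raising anxiety ratings while their effect on choices dwindles. Your present schedule could therefore lose up to about half the effect and require two to three times as many volunteers.

Run secondary comparisons afterward, expecting weaker mood effects on them. The size of this decline is not well established, so plot pilot choice differences by block. Good ratings cannot answer that question.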